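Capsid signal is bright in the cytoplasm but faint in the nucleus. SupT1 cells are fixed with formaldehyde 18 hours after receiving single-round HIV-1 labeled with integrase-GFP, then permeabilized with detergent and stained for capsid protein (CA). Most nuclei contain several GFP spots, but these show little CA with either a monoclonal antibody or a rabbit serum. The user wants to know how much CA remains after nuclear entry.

**Likely cause:** The host protein CPSF6 coats nuclear capsids and keeps antibodies off them, imitating uncoating. Cytoplasmic particles need no unmasking, so their brightness does not validate nuclear staining.

**Remedy:** Combine PF74, which competes CPSF6 away, with methanol extraction. A HeLa protocol using just one will fall short in SupT1 or primary CD4+ T cells. The reason T cells also require methanol is unknown.

1. Add 15 µM PF74 to live cultures at 16 hours and incubate for 2 hours at 37°C. Run a DMSO culture in parallel.
2. Keep the drug present while cells settle on coated coverslips.
3. Fix for 15 minutes in 4% formaldehyde, then wash.
4. Apply ice-cold methanol for 10 minutes, even if you normally use detergent.
5. Rinse with PBS, block, and proceed to the primary antibody.
6. Define three-dimensional spots from GFP alone. Express each spot's mean CA intensity as a ratio to the average of glass-bound virions in the identically stained DMSO sample.

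**Verification:** Stain untreated, PF74-only, methanol-only and doubly treated cells side by side. GFP must survive extraction, and PF74 should strip CPSF6 from nuclear spots while sparing extranuclear CA intensity. CPSF6 loss by itself does not demonstrate antibody access. Validate other cell types separately, macrophages included.

**If spots vanish or move:** Laboratories differ on whether PF74 causes spot loss, so always count GFP spots per nucleus against DMSO. The drug can also drive complexes from speckles, open capsids and expose viral DNA. Find the briefest effective pulse, and use drug-free samples for location, integrity, DNA exposure and native CPSF6 association.

**If spots outshine virions:** This can be normal, because several capsids often occupy one confocal spot. Particles at the nuclear envelope should read around 0.5, the share of virion CA in a capsid. Establishing integrity or CA per capsid takes higher-resolution imaging.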